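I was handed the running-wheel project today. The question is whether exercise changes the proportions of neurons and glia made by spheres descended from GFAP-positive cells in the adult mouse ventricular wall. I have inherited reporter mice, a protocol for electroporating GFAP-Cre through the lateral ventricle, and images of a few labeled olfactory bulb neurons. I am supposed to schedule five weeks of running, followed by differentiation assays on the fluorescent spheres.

Everything downstream needs labeled spheres, and I should expect virtually none from this protocol. The plasmid lands chiefly in the ependymal layer, whatever its promoter. Those olfactory neurons don't reassure me, because electroporated cells can make a few while producing only temporary 5-10-cell clusters in culture. Stretching the chase to eight weeks won't help.

I'll request GFAP-CreERT2 reporters and give tamoxifen before the wheels go in, noting that deeper astrocytes also get marked. The evidence is thin, so I'll first try about three animals each way and see which fluorescent colonies reach full size and regrow after dissociation.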